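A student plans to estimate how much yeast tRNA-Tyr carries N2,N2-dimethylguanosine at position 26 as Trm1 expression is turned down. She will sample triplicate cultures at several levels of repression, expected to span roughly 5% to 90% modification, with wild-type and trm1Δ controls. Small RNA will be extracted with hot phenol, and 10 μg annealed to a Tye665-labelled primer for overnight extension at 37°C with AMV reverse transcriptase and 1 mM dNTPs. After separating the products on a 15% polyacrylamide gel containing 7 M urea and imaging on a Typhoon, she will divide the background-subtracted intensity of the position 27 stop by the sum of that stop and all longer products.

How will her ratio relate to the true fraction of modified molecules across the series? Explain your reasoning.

Her ratio should track the modified fraction approximately one to one. Dimethylation of G26 disrupts base pairing and strongly blocks AMV reverse transcriptase, so modified molecules give a product ending at 27, while unmodified ones give longer products. Each product carries one fluorophore, so intensity counts molecules regardless of length. Summing all longer products includes those that pass G26 and stop at later modifications, and taking the ratio within a lane cancels loading differences.

Could the fluorescent stop band be too faint at 5% modification? As a rough estimate, 10 μg of small RNA contains a few hundred picomoles of tRNA, including several picomoles of tRNA-Tyr. Even if only 1 pmol is primed and extended, a 5% stop contains 50 fmol, whereas a Typhoon can detect around a femtomole of a far-red dye in a band. Yield would have to be tens of times lower still for the band to disappear, so sensitivity should not limit her.

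The controls define the ends of the scale. The trm1Δ lane measures any stopping unrelated to modification, which would slightly raise the lowest values, and the nearly fully modified wild type indicates any read-through, which would lower the ratio.

She should therefore obtain an approximately linear, good estimate of the true modified fraction from about 5% to 90%, with the ratio falling as Trm1 is repressed.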